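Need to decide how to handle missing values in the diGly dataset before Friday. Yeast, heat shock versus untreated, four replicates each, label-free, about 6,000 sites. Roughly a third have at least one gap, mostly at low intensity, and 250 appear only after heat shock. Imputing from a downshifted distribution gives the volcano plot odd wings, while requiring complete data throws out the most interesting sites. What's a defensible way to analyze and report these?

I'd skip imputation, which is creating those wings, and report two groups.

1. Analyze sites with at least three values per condition using limma on normalized log2 intensities, at 5% FDR. Only these go on the volcano plot.
2. Report sites seen in at least three heat shock replicates and no controls as "detected only after heat shock," with intensities and detection counts but no fold changes. Apply the reverse rule too, and show a heatmap with gaps in gray.
3. Put the remainder in a supplement, flagging near misses such as four detections versus one.

If you need statistics across both groups, proDA models intensity-dependent dropout without imputing. Check your normalization, because heat shock raises global ubiquitination and median centering can hide that.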